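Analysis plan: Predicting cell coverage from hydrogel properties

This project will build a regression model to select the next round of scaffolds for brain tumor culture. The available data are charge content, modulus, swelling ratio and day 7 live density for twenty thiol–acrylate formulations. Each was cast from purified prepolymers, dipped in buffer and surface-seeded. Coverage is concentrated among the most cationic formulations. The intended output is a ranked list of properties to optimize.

Every training gel received only a dip after curing. Such gels can resist colonization, probably because of extractable material, unless high charge offsets it. A model could therefore rank charge first for a benefit that washing would erase, and cross-validation would not expose the error.

Before modeling, we will remake neutral, low-charge and high-charge gels. One arm will be dipped as before. Another will undergo several days of dialysis with daily water changes, followed by one hour in 70% ethanol. A third will receive ethanol without dialysis. All will be washed, equilibrated in medium and seeded together.

For each arm, we will compute R = high-charge live density / neutral live density. A two-way ANOVA on biological replicates will test whether charge interacts with processing. This check is necessary because the effect's generality is unknown.

If neutral gels improve and R approaches one, we will lengthen dialysis until their counts level off and regenerate the training data, including modulus and swelling. If R stays high after prolonged dialysis, charge will remain a candidate for optimization.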